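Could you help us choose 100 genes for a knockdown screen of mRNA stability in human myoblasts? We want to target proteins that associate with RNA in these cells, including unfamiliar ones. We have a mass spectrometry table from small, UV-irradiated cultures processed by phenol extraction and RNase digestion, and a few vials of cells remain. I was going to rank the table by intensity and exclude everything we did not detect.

Rebuild the candidate list before ordering the library. From small cultures, UV capture yields so little protein that absence from your table is weak evidence against binding, and the screen cannot rescue a gene you never included.

Use the remaining cells for a formaldehyde preparation, which should recover much more. Incubate them in a 0.1% solution in PBS for 10 minutes at room temperature, and end fixation with 5 minutes in 125 mM glycine. Isolate the interphase three times, precipitate and heat it, release proteins with RNase, and collect them from the organic layer of one last extraction.

This advantage is documented for a few markers in HEK293T cells, so set aside myoblasts for equal-fraction blots with UV, no-crosslinker and no-RNase controls. SRSF1 should come through only with digestion, while actin and histone H3 should be missing.

Next, discard glycoproteins and choose your genes from those passing the enrichment cutoff that maximizes true-positive minus false-positive rate on reference proteins. Indirect partners may be among them, so use UV on the screen's winners before describing any as direct RNA binders.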